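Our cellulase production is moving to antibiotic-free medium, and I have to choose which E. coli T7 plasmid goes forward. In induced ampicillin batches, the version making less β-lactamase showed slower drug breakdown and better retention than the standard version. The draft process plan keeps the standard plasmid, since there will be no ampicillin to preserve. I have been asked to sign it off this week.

That plan could discard a useful plasmid. Ampicillin often disappears early in production, so the advantage may come from cheaper marker synthesis, which would carry over. I will induce both versions with and without ampicillin and follow retention every few hours, dividing selective by plain colony counts at a dose all carriers tolerate. If the weakened version's lead vanishes without drug, selection explains it. If the lead holds, I will favor that version, with burden as the probable, unproven reason. Cellulase yield needs its own measurement, because it may not improve.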